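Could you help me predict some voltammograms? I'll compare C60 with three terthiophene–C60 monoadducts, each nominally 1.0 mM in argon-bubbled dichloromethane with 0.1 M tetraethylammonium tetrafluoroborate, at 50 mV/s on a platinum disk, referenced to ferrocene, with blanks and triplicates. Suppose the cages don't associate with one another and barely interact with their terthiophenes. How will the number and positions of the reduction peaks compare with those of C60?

I first need to ask what separates an adduct from C60 if the terthiophene is electronically silent. Addition still saturates one cage double bond, which raises the LUMO and makes reduction slightly harder while preserving the sequence of one-electron steps.

Could the excess tetraethylammonium spoil that comparison? It has little affinity for neutral cages, but it does pair with their anions in dichloromethane, and referencing to ferrocene won't remove that. However, equally charged cages of similar size should pair similarly. I'd estimate a residual difference of a few tens of millivolts at most, too little to erase the addition effect, and rapid pairing shifts waves without adding new ones.

Concentration may not match either, since C60 dissolves to only roughly 0.4 mM in dichloromethane. That lowers its currents but barely affects reversible potentials, so I'd filter the solution and avoid inferring electron counts from relative peak heights.

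I therefore expect the same number of cage reductions for all four compounds, most likely three within the solvent window. C60 should show them at roughly −1.0, −1.4 and −1.85 V versus ferrocene. The three adducts should closely resemble one another, with each wave roughly 0.1 to 0.15 V more negative than its C60 counterpart, and the third perhaps shifted slightly further, towards the solvent limit.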